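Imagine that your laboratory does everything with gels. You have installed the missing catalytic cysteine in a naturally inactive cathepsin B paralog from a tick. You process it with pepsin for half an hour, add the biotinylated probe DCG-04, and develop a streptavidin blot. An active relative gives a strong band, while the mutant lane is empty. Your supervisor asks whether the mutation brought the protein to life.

That empty lane cannot tell you. A band requires the protein to accept the probe and survive, and a revived paralog may do neither. We have few examples, so test yours directly.

Activate mutant and parent for just a few minutes, add pepstatin, remove the pepsin beads, and immediately supply a protein substrate. Run timed samples on a gel. Reproducible digestion that grows with processing and dose demonstrates rescue, provided that the pepsin-only mock and the processed, surviving parent leave the substrate intact. That conclusion holds even if labeling fails and E-64 inhibits weakly.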